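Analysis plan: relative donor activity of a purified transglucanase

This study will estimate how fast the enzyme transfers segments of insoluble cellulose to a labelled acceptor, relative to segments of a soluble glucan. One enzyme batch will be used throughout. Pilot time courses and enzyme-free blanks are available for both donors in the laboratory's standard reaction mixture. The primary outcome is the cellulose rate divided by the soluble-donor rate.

Before calculating any ratio, we will titrate bovine serum albumin (BSA) on both donors at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v). Loading will remain 20 µl per 20 mg of cellulose. The conventional 0.1% can selectively depress cellulose activity, probably through enzyme adsorption, and replication cannot expose that bias. About 3% may suffice, but evidence beyond one enzyme is lacking.

Retention will be measured at each concentration by humid overnight incubation on cellulose without acceptor, followed by six hours of elution and a soluble-donor assay. We will calculate recovery as eluted activity divided by the activity of an identically processed control never exposed to cellulose.

Cellulose-specific stimulation together with increasing recovery will count as support for adsorption. Stimulation of both donors will suggest general stabilisation.

The primary outcome will use the lowest concentration yielding near-maximal cellulose activity. We will report it with the BSA level, temperature and cellulose pretreatment, since each affects the value. A ratio that remains BSA-dependent will not be interpreted as preference, and none will be extrapolated to cell walls.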